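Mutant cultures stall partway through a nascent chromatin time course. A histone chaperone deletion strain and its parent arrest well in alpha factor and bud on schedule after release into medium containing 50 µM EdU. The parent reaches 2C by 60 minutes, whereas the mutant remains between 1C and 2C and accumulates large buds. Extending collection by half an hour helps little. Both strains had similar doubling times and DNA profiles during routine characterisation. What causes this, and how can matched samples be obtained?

The likeliest cause is EdU-induced replication stress, with the chaperone mutant activating the checkpoint at a dose its parent tolerates, as cac1Δ can. Release both strains into 0, 5, 10 and 50 µM EdU, following DNA content and Rad53 phosphorylation. A stall only with EdU confirms it. If it persists without EdU, suspect the arrest and release, and try pulsing asynchronous cultures.

For matched samples, label both strains by density, which leaves DNA chemistry unchanged. Grow with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, switch to light medium for the last hour of arrest, and release without EdU. After MNase digestion, separate replicated heavy-light from unreplicated heavy-heavy DNA on CsCl gradients. Collecting later in EdU would only compare stressed with unstressed forks.

Gradients give less enrichment and miss roughly the first five minutes behind forks. If that matters, try a 5 to 10 minute pulse at the lowest usable EdU dose with a thymidine chase and more cells, or BrdU immunoprecipitation. Either may still stress the mutant, so repeat the tolerance check.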